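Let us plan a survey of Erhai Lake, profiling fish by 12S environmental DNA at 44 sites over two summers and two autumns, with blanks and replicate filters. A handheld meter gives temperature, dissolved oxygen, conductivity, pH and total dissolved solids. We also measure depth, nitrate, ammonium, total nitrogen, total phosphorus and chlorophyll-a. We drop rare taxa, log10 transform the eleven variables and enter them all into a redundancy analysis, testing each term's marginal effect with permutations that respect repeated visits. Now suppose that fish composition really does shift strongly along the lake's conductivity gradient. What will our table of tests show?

Let's start with what a marginal test asks: how much does this variable explain once the other ten are in the model? For conductivity to register, it needs variation that none of them shares.

Now we look at the meter. A handheld instrument calculates total dissolved solids from conductivity, usually by multiplying by a fixed factor. After our transformation, log TDS equals log conductivity plus a constant, so we have entered the same predictor twice. Remove either and the other carries the whole gradient.

Could rounding or temperature compensation separate them enough? Rounding adds only noise, and any compensation difference is largely explained by temperature, which we have also included. Neither restores the signal.

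Our table will therefore most likely show both conductivity and TDS as nonsignificant, with almost no unique explained variance, despite the strong real shift. If the duplication is exact, the software may flag an aliased term or report zero degrees of freedom. The overall model can still be highly significant, with the two arrows overlapping if both are plotted. We should drop TDS before fitting, check the remaining variance inflation factors, and then test conductivity, which should emerge unless other variables also track it closely.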